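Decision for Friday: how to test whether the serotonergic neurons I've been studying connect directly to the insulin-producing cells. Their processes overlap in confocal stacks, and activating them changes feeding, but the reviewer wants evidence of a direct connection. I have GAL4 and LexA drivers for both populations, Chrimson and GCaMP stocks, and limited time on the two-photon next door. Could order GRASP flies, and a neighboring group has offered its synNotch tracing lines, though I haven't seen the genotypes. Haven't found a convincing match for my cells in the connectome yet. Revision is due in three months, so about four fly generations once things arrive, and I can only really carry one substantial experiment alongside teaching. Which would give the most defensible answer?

I'll activate the serotonergic neurons with Chrimson and image GCaMP in the insulin-producing cells, before and after tetrodotoxin. A response that survives spike blockade is good evidence of direct input, and the flies are already here.

- I'll cross now and feed adults 0.4 mM all-trans retinal for three days in darkness.
- In explants, I'll start with 920 nm imaging at low power and two seconds of 630 nm pulses at 20 Hz, then repeat after ten minutes in 1 µM tetrodotoxin.
- I'll aim for eight to ten brains per group, with controls lacking the Chrimson driver and feeding state matched.
- These cells express inhibitory 5-HT1A receptors, so I'll look for decreases too, raising potassium modestly if the baseline is low. Checking responses to bath serotonin on a confocal first will save two-photon time.

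I'll also order synaptobrevin GRASP on Friday. If two pilot sessions show nothing by week five, I'll switch to that, with single-half controls. It is also the better choice if the reviewer explicitly wants anatomical synapses. The synNotch lines could consume all four generations in stock building and validation, so I'll pass. Some presynaptically targeted ligands, including neurexin fusions, can label cells that aren't synaptic partners. This may not hold in every circuit, so I'd need to test those lines against known non-partners first.

Serotonin can act beyond synapses, so I'll describe a positive result as direct functional input. A negative one wouldn't exclude a connection.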